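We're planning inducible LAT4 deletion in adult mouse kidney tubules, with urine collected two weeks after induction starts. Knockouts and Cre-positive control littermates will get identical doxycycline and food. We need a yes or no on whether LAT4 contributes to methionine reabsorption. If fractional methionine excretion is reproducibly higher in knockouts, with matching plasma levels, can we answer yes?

**Best answer:** Most people would ask about doxycycline affecting the kidney, but both groups receive it.

The subtler issue is using a freshly disabled system as though nothing were left, when leftovers can do considerable work. An overexpressed adrenaline receptor described as uncoupled still responds strongly, probably through amplification of a small functional remainder. Your mice will have a remainder too, because most cortical LAT4 protein is still present at two weeks.

That misleads when you interpret an absent effect or estimate its full size. Surviving LAT4 pulls knockouts toward controls, so it cannot create the increase you describe, and you are asking only whether a contribution exists. With that result, answer yes and report the two-week comparison as planned.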